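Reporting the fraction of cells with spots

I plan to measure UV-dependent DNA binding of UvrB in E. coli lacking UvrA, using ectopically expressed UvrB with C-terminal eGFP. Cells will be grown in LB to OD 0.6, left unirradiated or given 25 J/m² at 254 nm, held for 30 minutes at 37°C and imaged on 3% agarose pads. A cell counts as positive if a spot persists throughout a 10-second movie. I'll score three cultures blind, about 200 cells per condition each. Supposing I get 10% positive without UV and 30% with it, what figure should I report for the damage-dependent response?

Let's put the scales side by side. A dose of 25 J/m² reaching the cells makes roughly a thousand lesions per chromosome. Without UvrA, and with photoreactivating light avoided, most remain at 30 minutes, so we won't run out of targets. Free UvrB-eGFP crosses the cell in about a second or less, so a spot lasting ten seconds is well separated from free diffusion.

Could the tag or ectopic expression spoil the protein? Either could alter its efficiency, but both conditions carry the same fusion, and constitutive aggregates or nonspecific binding would appear in our 10% baseline. A defect would more readily weaken the response than create it. We would need complementation to claim normal repair activity, but that is a further claim.

Could irradiated cells simply be longer, with more room for spots? Treating spots as random, 10% and 30% positive correspond to about 0.11 and 0.36 spots per cell. Size alone would therefore need a rise of roughly 3.4-fold. Thirty minutes in LB allows about one mass doubling, and even complete division arrest with doubled length would give only about 19% positive. Elongation could contribute, and we can check lengths in the same movies, but it is unlikely to explain the response.

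We should report a UV-dependent increase of 20 percentage points in cells with a persistent spot, from 10% to 30%, with uncertainty calculated across the three cultures. That is a threefold rise in positive cells, and it does not measure the fraction of UvrB molecules bound.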